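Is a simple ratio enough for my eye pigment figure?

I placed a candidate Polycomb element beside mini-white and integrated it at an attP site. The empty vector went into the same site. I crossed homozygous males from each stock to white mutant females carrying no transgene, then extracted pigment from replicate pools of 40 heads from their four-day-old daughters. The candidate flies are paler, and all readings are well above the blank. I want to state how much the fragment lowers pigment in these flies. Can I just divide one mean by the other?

Yes. Subtract the blank, then divide the empty vector mean by the candidate mean. This is the repression index, and a value above 1 indicates repression. An index of 3, for instance, would mean that the fragment leaves a third of the control pigment. Show both means and give an interval that includes the variation among pools in both lines.

Extra care is needed when people compare heterozygotes with homozygotes to measure pairing-sensitive silencing. At some sites, two copies of mini-white alone give far more than twice the pigment of one, so the candidate's heterozygote/homozygote ratio has to be divided by the empty vector's ratio.

Your mothers carried no transgene, so every daughter you measured has exactly one copy. No change in zygosity enters your comparison, and you have already matched site, sex and age. Your ratio needs no further adjustment.

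Go ahead with the figure, and describe it as repression of adult eye reporter output in heterozygotes at this landing site.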